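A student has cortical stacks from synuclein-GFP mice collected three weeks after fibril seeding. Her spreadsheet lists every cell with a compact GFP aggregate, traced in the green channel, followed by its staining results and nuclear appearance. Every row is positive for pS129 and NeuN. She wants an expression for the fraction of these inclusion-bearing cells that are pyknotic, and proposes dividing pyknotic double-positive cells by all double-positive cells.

Such counts arise when seeded fibrils recruit fluorescent synuclein into aggregates, which an antibody then labels if they display phosphoserine-129. Let N cells contain GFP inclusions, with a fraction q lacking that label. Write a for the pyknosis rate among negatives and b for the rate among positives.

The negatives contribute Nqa pyknotic cells, and the positives contribute N(1 − q)b. Adding these and dividing by N gives the overall fraction:

P = qa + (1 − q)b.

Counting only double positives returns b, which falls short by q(a − b). That gap matters when unlabeled inclusions are present and concentrated in dying cells, as can happen in these mice.

Here, the cells were found through GFP alone, and all proved positive. Thus q = 0 and P = b for this sample. All are also neurons, so no long-lived astrocytes dilute the denominator.

Her proposed calculation is correct. She should divide pyknotic double-positive cells by all double-positive cells within each mouse, then summarize those fractions across animals.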